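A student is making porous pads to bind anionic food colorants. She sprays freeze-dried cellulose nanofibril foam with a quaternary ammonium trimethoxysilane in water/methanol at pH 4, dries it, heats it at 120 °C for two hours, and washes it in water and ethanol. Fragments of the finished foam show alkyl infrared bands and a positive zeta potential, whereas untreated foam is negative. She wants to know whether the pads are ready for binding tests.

**1. What would a hasty rejection of these pads get wrong?**

It would treat pH 4 alone as proof that the silane was lost. That loss occurs when acid-treated fibrils are washed before curing, probably because the silane has condensed too little to stay put. Under those circumstances, reacting for about a day near pH 8 makes the charge resist washing.

**2. Which detail decides the matter here?**

Her foam was dried and heated before it met any wash. The sprayed silane therefore stayed on the cellulose throughout the cure, when its silanols could condense. This is the conventional order of operations, and pH 4 serves its normal purpose of keeping the spray solution stable. Making the solution alkaline would invite aggregates needlessly.

**3. How should she interpret her measurements and proceed?**

She should take them at face value. Alkyl bands and charge reversal after ethanol washing show that cationic silane remains, although they do not establish covalent bonds to cellulose. She can keep her procedure and begin the binding tests, using untreated pads for comparison.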